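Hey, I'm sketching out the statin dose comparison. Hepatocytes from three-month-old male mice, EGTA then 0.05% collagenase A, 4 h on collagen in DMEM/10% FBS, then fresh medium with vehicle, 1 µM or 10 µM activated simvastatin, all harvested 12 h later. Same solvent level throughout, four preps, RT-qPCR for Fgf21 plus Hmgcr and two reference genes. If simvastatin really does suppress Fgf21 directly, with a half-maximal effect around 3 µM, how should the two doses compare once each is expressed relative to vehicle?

Let's start with what a standard dose-response assumes: cells with a steady baseline, like an established line. Our fresh hepatocytes are still adapting, and Fgf21 may fall with time in culture. But we harvest every well about 16 hours after plating, so a shared proportional decline cancels when we divide by that prep's vehicle. It would have to push Fgf21 near the quantification limit, or remove the responsive pathway, to hide the dose difference. Neither is likely this early, and the vehicle Cq will show our headroom.

We also assume that active drug gets in. Uptake transporters decline in culture, but simvastatin acid is fairly lipophilic, we've already activated it, and Hmgcr induction will report engagement.

Now we draw a simple curve with a Hill slope of one. At 1 µM we get 1/(1+3), or 25% of maximal suppression, and at 10 µM we get 10/13, or 77%.

So we expect 10 µM to suppress about three times as much. If complete suppression is possible, Fgf21 will be roughly 0.75 of vehicle at 1 µM and 0.23 at 10 µM. If the maximum is a halving, we get roughly 0.88 and 0.62.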